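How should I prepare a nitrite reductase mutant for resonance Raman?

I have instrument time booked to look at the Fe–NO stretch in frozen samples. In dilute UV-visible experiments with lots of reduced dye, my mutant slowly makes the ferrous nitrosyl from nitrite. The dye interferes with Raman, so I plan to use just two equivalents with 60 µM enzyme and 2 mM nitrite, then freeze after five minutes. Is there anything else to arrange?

Best answer: Arrange an NO source and about ninety minutes. Your dilute sample stays converted because spare reductant remakes any nitrosyl that dissociates. Remove that reserve and a leaky enzyme may remain less than half occupied, whichever spectrometer you use. Flooding it with NO reverses the leak and can bring it close to full.

Run your reaction in anaerobic 50 mM HEPES, pH 7. At 30 minutes, add one volume of 20 mM diethylamine NONOate to ten volumes of sample, giving about 1.8 mM. Store that stock in deoxygenated NaOH at pH 11 or above until needed. Stopper the vessel, and freeze under inert gas at 90 minutes.

Five minutes would catch very little of a slow mutant's product. The likely explanation is that reduction is unfavorable until the proximal ligand detaches.

This schedule comes from limited EPR experience, so follow a dilute rehearsal optically until the heme stops changing. Keep laser power low, since nitrosyls can photolyze. Also expect mainly five-coordinate product, whose vibrations need not represent a catalytic intermediate.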